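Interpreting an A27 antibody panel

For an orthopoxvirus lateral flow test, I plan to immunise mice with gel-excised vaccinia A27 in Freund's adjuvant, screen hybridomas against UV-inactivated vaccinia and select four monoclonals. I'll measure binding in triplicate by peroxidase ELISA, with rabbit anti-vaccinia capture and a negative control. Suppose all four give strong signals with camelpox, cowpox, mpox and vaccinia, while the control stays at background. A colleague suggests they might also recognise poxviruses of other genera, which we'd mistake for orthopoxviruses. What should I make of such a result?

A27 is highly conserved among orthopoxviruses, so recognition of all four species is expected. Your colleague's concern would require the same epitopes to occur in other genera. The clinically relevant ones, chiefly parapoxviruses and molluscum contagiosum virus, are antigenically distant, and their A27 counterparts are too divergent for shared monoclonal epitopes to be likely. Nor could such cross-reactivity explain signals from wells containing known orthopoxviruses. Those genera belong in the finished test's routine specificity panel, but give no reason to doubt this result.

You have four antibodies that recognise epitopes conserved across camelpox, cowpox, mpox and vaccinia, and they are good candidates to take forward to pairing on strips.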